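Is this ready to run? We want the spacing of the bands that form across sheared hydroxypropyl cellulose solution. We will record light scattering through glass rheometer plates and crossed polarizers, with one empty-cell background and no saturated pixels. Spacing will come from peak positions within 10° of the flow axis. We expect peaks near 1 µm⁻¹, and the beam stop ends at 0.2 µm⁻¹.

Losing the peaks behind the beam stop is the obvious worry, but they should lie five times farther out.

A subtler issue is that one background stands for glass that moves. Different patches can scatter differently, and a fixture can add narrow streaks perpendicular to flow that pass for aligned domains. Anyone interpreting that direction needs blanks at several plate rotations, with confirmed artifacts masked.

To mislead you, though, those streaks must reach the pixels you analyse. They lie at 90° and 270°, about 80° from the edges of your sectors, and there is no saturation to spill signal across the detector. They could appear without moving your peaks. Run it as written, and calculate the spacing as 2π divided by the peak's q.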